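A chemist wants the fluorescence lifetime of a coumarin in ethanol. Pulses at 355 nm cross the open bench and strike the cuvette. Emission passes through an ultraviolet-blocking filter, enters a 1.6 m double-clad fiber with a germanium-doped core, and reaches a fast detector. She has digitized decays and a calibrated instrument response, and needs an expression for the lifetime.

Each photon's arrival time is an instrumental delay plus its molecule's time in the excited state. Means add, so the signal centroid equals t₀ + τ, where t₀ is the instrument response centroid.

Ultraviolet light launched into such a fiber would add an early fluorescence burst from its entrance, which would need gating out. Here the excitation travels through air and is blocked before the fiber, so that term is absent. Subtract the constant baseline and use the entire decay I(t) as usual: τ = ΣtI(t)/ΣI(t) − t₀.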